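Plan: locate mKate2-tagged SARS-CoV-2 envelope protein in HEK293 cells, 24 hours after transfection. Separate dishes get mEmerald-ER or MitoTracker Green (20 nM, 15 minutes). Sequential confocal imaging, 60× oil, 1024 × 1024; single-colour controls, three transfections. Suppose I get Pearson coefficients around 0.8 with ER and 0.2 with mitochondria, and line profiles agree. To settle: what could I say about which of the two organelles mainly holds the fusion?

Let's first ask whether we can tell these organelles apart. At 60× we have roughly 0.25 µm resolution and pixels of 0.2 µm or less, against mitochondria about 0.5 µm wide. ER fills much of a HEK293 cell, so even a diffuse protein could correlate with it, but matching peaks in the line profiles argue against that.

Could we be underestimating mitochondrial overlap? Assuming 2 ml of medium, we supply 40 pmol of dye. A million cells contain roughly 0.1 µl of mitochondria, so even thousandfold accumulation takes only about 5% of it. Movement between channels, roughly 0.1 µm per second over a second or two, is mostly less than a mitochondrion's width. It could trim a correlation, but hardly from 0.8 to 0.2, and the ER moves too.

On timing, mKate2 matures in roughly an hour or less against 24 hours of expression, so we see most of the fusion.

We can therefore say that, of the two organelles, the ER mainly holds the fusion at 24 hours. The coefficients aren't percentages of protein, and they leave room for a minor mitochondrial pool or additional Golgi and intermediate compartment signal.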